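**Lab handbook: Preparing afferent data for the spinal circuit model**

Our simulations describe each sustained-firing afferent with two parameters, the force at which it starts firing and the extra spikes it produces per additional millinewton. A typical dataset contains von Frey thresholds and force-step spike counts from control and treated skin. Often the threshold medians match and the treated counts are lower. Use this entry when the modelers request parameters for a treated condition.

1. **Do not assign a shared threshold because filament medians match.** Filament forces roughly double at each step, so sizable shifts can go unrecorded. The fit would then blame gain for every lost spike, and the model would recruit too many fibers at light loads.
2. **Obtain thresholds from a continuous, feedback-controlled ramp.** At the most sensitive site, apply 0 to 100 mN across 10 seconds and log the force when the first evoked spike occurs. This removes the rounding. Settle rate and tip in pilots and hold them constant, since both affect threshold.
3. **Keep nonresponders as "above maximum."** Dropping them biases thresholds downward.
4. **Fit separate step responses as spikes = gain × max(0, force − threshold).** Use each fiber's own ramp value and its roughly linear range, so that a later onset is not mistaken for lower gain.
5. **Share a threshold only when the confidence interval for the group difference excludes shifts that matter to the model.** A nonsignificant test cannot establish that.
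6. **For filament-only archives, supply both shifted-threshold and reduced-gain versions.** Those data leave the choice open.

The ramp's advantage rests on indirect evidence, so compare both techniques on some fibers.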